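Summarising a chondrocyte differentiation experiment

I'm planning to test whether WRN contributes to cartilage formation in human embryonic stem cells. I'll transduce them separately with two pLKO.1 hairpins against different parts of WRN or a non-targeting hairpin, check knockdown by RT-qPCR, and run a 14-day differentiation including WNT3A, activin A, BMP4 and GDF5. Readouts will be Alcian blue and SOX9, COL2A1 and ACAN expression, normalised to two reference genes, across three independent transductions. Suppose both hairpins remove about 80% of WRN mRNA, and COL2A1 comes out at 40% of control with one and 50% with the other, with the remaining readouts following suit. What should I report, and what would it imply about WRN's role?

Let's start with what else could make two hairpins give the same phenotype. Could we also be silencing the related helicase BLM? Hairpins act through nucleotide matching, and related protein function doesn't imply a shared target sequence. Two different WRN sequences would both have to suppress BLM enough to halve COL2A1, which is unlikely. If BLM changed downstream of WRN loss, that would still be a consequence of depleting WRN.

Next, could we simply have fewer cells? WRN loss can slow proliferation, which could weaken Alcian blue staining. But our transcripts are normalised to two reference genes, so cell number alone wouldn't lower SOX9, COL2A1 and ACAN together. Poorer expansion or survival of cartilage progenitors could contribute, but that would be one way in which WRN supports the process.

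So we report that about 80% knockdown of WRN mRNA reduced COL2A1 by 60% and 50% relative to the non-targeting control, with concordant falls in SOX9, ACAN and Alcian blue, showing each hairpin separately across the three transductions. We can conclude that WRN is needed for efficient chondrogenic differentiation in this system. The experiment leaves open the stage and mechanism involved, and whether complete loss would abolish cartilage formation.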